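A short tail fused to the enzyme caspase-9 can cover its pairing surface and shut it down. A control tail, mutated to abolish pairing, can shut it down too, probably because attachment keeps the weakened motif close enough to bind. A change intended to eliminate an activity may leave plenty behind.

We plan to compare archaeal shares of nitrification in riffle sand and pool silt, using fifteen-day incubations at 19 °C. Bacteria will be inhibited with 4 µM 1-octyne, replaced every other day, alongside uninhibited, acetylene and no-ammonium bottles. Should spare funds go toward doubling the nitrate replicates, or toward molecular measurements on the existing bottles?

Octyne, like the mutation, is being trusted to create a zero. Bacteria that continue oxidizing ammonia resemble the tail that continues binding, and their nitrate will exaggerate the archaeal share. Unequal inhibition could even manufacture a difference between sand and silt, however closely replicates agree.

Choose the molecular measurements. For reasons still untested, sediment bacteria can remain substantially active under repeatedly replaced octyne. Quantify bacterial and archaeal amoA marker genes on the first and last days of every treatment. If the bacteria grow under octyne while nitrate accumulates, fit nitrate and gene counts from all treatments together. Estimate the surviving bacterial activity separately for sand and silt, and calculate shares from each group's fitted uninhibited rate.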